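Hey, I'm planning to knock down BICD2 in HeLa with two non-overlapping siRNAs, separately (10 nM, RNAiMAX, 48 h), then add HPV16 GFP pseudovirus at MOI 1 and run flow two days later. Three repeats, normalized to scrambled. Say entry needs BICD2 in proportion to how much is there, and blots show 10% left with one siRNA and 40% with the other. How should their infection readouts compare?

I picture a HeLa cell meeting the virus 48 hours after transfection, with its BICD2 already depleted. Particles enter slowly, travel through endosomes toward the Golgi, and wait for mitosis to reach the nucleus, mostly over the next day or so. Will the cell have regained BICD2 by then? Division dilutes the siRNA, but silencing usually lasts about four days, and protein recovery lags. Late recovery would leave little time to make GFP, so I expect little distortion.

The cell might also lose an unintended transcript, perhaps slowing the division that the virus needs. To reverse the ranking, though, that effect would have to overcome a fourfold difference in entry. At 10 nM, with cells growing normally, that seems unlikely, and two unrelated sequences tracking their knockdown depths would argue against it.

Finally, a cell scores as positive whether one particle succeeds or several do. If MOI 1 means one infectious unit per cell, Poisson statistics give roughly 63% positive controls. Reducing successful entries to 0.4 and 0.1 per cell gives about 33% and 10%, which compresses the difference only modestly.

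I expect both siRNAs to reduce infection, with the one leaving 10% BICD2 reducing it clearly more. Normalized to scrambled, the GFP-positive fractions should be roughly 15% and 50%, a three- to fourfold gap. If your controls are less heavily infected, the values will approach 10% and 40%. Converting each positive fraction f to −ln(1−f) before normalizing should approximately recover that proportionality.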